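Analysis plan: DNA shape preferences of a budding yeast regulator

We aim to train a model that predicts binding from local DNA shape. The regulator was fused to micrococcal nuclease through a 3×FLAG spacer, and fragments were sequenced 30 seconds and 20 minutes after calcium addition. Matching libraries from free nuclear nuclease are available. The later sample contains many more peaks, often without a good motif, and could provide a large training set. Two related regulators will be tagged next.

Positive training labels will come from the 30-second sample. Late, poor-motif peaks will be withheld until independently validated, for example by ChIP. Their status is disputed: they may be cuts in open chromatin beside occupied sites, which would survive free-nuclease subtraction. A model could then learn their surroundings instead of binding preferences.

1. We will scale fragment-end counts by genome size over mapped fragments and subtract the equally scaled control.
2. Random sites will undergo the same motif search and alignment as late peaks, because that processing can itself create a shape profile.
3. We will compare shape and the fraction within 250 bp of a strong site. Random-like shape with excess proximity would undermine a claim of shape recognition.
4. Orientation will be read from early cuts at matches with p < 0.001.

New fusions will retain the roughly 33-residue, epitope-containing linker, a default based on limited evidence. Eight residues need not sharpen labels and can prevent cleavage, probably through inadequate reach. For directional information, we will tag the terminus nearest DNA.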